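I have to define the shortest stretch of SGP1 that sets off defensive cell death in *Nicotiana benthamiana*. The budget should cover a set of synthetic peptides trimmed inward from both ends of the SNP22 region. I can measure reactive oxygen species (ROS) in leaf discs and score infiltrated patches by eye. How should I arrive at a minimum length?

Ordinarily I'd take a nonlethal peptide to be too short, but that misjudges SNP22. It gives ROS without obvious death when free, yet kills visibly on His-tagged maltose-binding protein.

Before adding residues, I'll try 1, 10 and 50 µM peptide against full-length SGP1 and a solvent-matched inactive control. Next comes the identical segment as a 1 µM fusion, beside carrier purified the same way. If killing is confined to the fusion, I'll trim fusions for death and peptides for ROS, and report each minimum with its format and readout.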